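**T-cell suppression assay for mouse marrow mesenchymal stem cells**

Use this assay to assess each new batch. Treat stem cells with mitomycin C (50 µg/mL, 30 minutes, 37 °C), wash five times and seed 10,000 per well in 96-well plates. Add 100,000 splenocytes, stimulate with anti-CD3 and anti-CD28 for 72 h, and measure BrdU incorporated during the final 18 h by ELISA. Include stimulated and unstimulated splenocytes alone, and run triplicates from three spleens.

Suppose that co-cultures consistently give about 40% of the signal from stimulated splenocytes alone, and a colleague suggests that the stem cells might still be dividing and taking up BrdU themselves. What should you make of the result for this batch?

Record the batch as suppressive: it reduces the proliferation signal by about 60%, consistently across three spleens.

Residual stem cell division cannot explain this result, because it would push the reading the other way. The ELISA measures BrdU in the whole well, so any uptake by stem cells adds to the co-culture signal. If, for example, they supplied five of the 40 percentage points, the splenocytes would really be at 35% and suppression would be 65%. Their contribution should be small in any case. Mitomycin C at this dose crosslinks DNA and largely arrests replication, and the stem cells start out outnumbered ten to one by splenocytes, whose activated T cells are dividing rapidly during the labelling period.

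For the batch record, subtract the unstimulated background from both stimulated readings and calculate percentage suppression as 100 × (1 − co-culture/splenocytes alone). Average the triplicates within each spleen, then report the mean and spread of the three values at the 1:10 cell ratio.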